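Dear student,

An RNA-making enzyme from a bacterial virus can look feeble at pH 7.5 and work vigorously at 6.5. Yet newcomers are usually screened in the mildly alkaline buffer developed for the standard T7 enzyme, so useful ones risk being thrown away.

Something similar happens when proteins are encased in silica for dry storage. The usual Tris buffer captures basic proteins well but can give almost no powder with acidic ones, probably because they attract silica poorly. In glycine, those same proteins may do well.

In both cases, a recipe that fits one candidate becomes the test for all, and a poor fit passes for poor ability. Now to your proposal.

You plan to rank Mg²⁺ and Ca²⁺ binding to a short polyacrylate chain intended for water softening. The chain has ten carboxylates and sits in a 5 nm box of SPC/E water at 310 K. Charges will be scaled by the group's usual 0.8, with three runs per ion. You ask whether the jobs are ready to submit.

Your ions correspond to the enzymes or proteins, and 0.8 to the inherited buffer. With acetate, that factor describes Mg²⁺ acceptably but underbinds Ca²⁺, creating a false magnesium preference of about 3 kJ/mol. Calcium probably retains more charge when bound. I suspect that your polymer's calcium binding would be underrated too, though you cannot simply multiply the error by ten.

Unlike the bench scientists, you must tune for agreement with measurement, since stronger binding need not be more accurate. Before submitting, run each ion with acetate, starting at 0.80 for magnesium and 0.85 for calcium. Use the same factor on ion and partner, keep the box neutral, and adjust if the standard binding free energies miss the experimental ranges. Because 0.85 was fitted only to acetate, also check against measured binding for a closer relative of your polymer before ranking the ions on the chain.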